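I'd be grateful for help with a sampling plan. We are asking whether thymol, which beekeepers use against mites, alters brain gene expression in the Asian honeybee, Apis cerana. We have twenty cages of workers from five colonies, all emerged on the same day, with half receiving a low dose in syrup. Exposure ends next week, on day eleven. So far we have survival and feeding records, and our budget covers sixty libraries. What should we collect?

Plan to determine each bee's behavioral state before ordering libraries. In Apis mellifera, cagemates become nurse-like or forager-like by day eight, and an uneven mix can overwhelm a modest treatment signal in the brain. I can't promise the same split in cerana, so this plan checks for it.

1. Randomly collect about ten bees per cage, plus nurses and returning pollen foragers from your colonies.
2. Record body and gut weights, grade hypopharyngeal glands blind from 1 to 5, and freeze brains and unwashed, gutted abdomens separately.
3. Give each abdomen ten minutes in hexane, reduce the extract to about 100 µL, and measure cuticular hydrocarbons by GC–MS.
4. Apply Ward clustering to Euclidean distances between hydrocarbon proportions. Look for a group that falls with the foragers and has lower weights and smaller glands. If there is no split, sample randomly.
5. If there is one, test whether thymol changes the proportions with a binomial mixed model. If so, pick randomly and present both state-adjusted and unadjusted results. If not, give both treatments the same mix.
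6. Model expression on thymol, batch and any state classes, with cage nested in colony as random effects.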